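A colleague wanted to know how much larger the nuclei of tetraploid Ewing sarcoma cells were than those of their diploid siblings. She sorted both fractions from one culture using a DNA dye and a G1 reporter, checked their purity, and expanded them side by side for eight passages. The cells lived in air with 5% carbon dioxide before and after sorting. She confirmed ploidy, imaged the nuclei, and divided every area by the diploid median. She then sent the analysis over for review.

A quick ratio would understate the size difference if the diploid nuclei had themselves enlarged during expansion. That can happen when cells are sorted after severe hypoxia. They pass the diploid gate, yet their progeny can come to resemble tetraploids over later passages in normal oxygen. Such an experiment needs a separate reference that was never exposed.

Her cells, however, were grown in air throughout. There was no hypoxic episode to have a delayed effect, and her diploids already are an unexposed reference at the matching passage. Her normalization is right, and she needs no additional culture.

She can finish by plotting log2(area / diploid median) for both fractions, using common bins chosen from the pooled values. She should report the ratio of medians and the share of tetraploid nuclei above the diploid 95th percentile. For orientation, twice the nuclear volume at the same shape gives about 1.6 times the projected area, although her DNA measurements are what establish ploidy. The review approves the analysis as submitted.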